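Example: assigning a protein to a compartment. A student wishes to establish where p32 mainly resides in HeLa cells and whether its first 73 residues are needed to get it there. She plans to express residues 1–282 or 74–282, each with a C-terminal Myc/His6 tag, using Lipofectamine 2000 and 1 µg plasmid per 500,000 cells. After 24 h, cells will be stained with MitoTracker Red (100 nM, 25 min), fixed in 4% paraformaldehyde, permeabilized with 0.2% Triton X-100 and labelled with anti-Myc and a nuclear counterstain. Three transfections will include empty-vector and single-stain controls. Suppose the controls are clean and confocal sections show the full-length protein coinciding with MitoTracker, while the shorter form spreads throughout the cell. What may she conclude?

Let's start with the load. One microgram of a roughly 6 kb plasmid is about 150 billion copies, or 300,000 offered per cell. Only a small fraction reaches the nucleus, but we should still expect overexpression. Could that, or the tag, put p32 in the wrong place? Mitochondrial import takes minutes, against 24 hours of expression, and if it saturated we would see surplus protein in the cytosol. Instead, the full-length protein follows MitoTracker. The tag adds only about 3 kDa, sits at the opposite end from the presumed targeting sequence, and is also on the diffuse construct, so it can hardly be supplying the mitochondrial address.

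Next, could the short form's spread reflect free tag or a different targeting signal? Its 209 residues plus tag come to roughly 27 kDa, small enough to pass through nuclear pores before assembling into trimers, so we need no new signal to explain a cell-wide distribution. A clipped-off tag would probably be degraded quickly and fix poorly. Meanwhile, the clean controls deal with antibody background and bleed-through.

So she may conclude that p32 resides mainly in mitochondria in HeLa cells, as reported by the tagged protein, and that residues 1–73 are required for that localization. We haven't shown that those residues are sufficient on their own, identified the mitochondrial subcompartment, or excluded small pools elsewhere, but her question needs none of those.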